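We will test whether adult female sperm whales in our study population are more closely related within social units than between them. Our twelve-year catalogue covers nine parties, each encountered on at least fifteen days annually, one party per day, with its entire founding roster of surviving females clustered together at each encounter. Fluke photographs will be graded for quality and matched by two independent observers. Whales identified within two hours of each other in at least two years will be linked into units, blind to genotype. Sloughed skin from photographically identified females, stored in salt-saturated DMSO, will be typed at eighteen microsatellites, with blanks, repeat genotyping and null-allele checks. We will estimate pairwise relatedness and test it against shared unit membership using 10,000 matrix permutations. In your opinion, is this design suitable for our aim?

With sperm whales, we first have to ask whether animals seen together are lasting companions or separate units travelling together for a few days.

A rule linking whales seen within two hours in at least two years could, in a sparse catalogue, join units that happened to meet twice. Chains of such links would blur our comparison. Here, though, we encounter only one party per day, so the window has essentially no opportunity to bridge parties. Each also appears on at least fifteen days annually for twelve years, with all its surviving founding females together. Temporary companionship is a poor explanation for that record, and there is little risk of splitting a unit through missed sightings. Graded photographs and independent matching further limit false links.

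Next we consider whether pairs within units are measured differently from pairs between them. Sloughed skin drifts, so one female could be sampled twice under the names of two companions, inflating relatedness specifically within units. However, the samples come from identified females, and eighteen microsatellites should make duplicates obvious as matching genotypes. Swapping labels between companions would leave the unit comparison unchanged. Degraded DNA could cause allele dropout, but repeat typing and null-allele checks address that, and the preservative is appropriate.

We then come to the genetic baseline. Allele frequencies estimated from a sample containing relatives can shift relatedness estimates downward, but both kinds of pair share that baseline, and our question concerns their difference. Individual estimates will be noisy, although averages are much more informative. Pairs sharing a whale are not independent, which matrix permutation handles by relabelling whole individuals. Since units are assigned without genotypes, the test is not circular either.

I would go ahead as planned, and I am fairly confident that the design suits the aim. The remaining risk is mainly that a very weak difference escapes detection, while a clear positive result would support greater relatedness within units in this study population.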